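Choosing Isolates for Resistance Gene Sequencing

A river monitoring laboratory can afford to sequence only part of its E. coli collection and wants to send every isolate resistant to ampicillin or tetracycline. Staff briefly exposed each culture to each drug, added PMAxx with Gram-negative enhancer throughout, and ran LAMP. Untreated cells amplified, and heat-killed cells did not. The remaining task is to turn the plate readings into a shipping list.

Shipping only the positives seems natural, but could exclude the ampicillin-resistant isolates being sought. After ampicillin, the enhancer can silence resistant cells, a failure invisible in untreated and heat-killed controls. Before selecting anything, expose known resistant and susceptible strains to each drug and compare dye with and without enhancer. Adopt whichever condition keeps the resistant strain near its live signal and turns the susceptible strain negative. Expect dye alone for ampicillin and 1× enhancer for tetracycline, although few strains support this. Mark existing ampicillin negatives indeterminate, retest them, and confirm by broth microdilution.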